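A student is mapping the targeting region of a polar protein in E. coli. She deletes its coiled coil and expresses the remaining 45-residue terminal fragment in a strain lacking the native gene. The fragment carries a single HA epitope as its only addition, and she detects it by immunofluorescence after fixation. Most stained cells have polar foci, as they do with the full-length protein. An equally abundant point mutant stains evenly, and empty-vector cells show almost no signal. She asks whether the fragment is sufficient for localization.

Question 1. When can a tag make a fragment look more independent than it is?

Answer. This can happen when truncation removes an oligomerization domain and the tag supplies the lost pairing. Limited evidence suggests that mCherry can do so in bacteria, even when tag-only and mutant controls are diffuse. Such cases call for comparing monomeric and dimerizing versions of one fluorescent protein.

Question 2. Could that explain her foci?

Answer. No, because her construct contains no fluorescent protein. A single HA epitope supplies no dimerization domain, and the antibodies arrive after fixation has immobilized the fragment. She has no need for a series of GFP variants.

Question 3. How should she finish the analysis?

Answer. She should score the proportion of stained cells with polar foci in independent cultures, comparing the fragment with the full-length protein and the mutant. The empty vector establishes staining specificity, and the mutant shows dependence on the sequence. She can report that the fragment is sufficient for polar localization under these conditions. Whether it retains the protein's function requires a separate assay.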